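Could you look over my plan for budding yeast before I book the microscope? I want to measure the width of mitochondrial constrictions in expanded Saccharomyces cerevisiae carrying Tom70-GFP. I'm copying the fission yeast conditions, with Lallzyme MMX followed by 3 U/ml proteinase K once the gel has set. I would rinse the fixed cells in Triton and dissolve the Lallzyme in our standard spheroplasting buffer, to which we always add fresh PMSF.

Make that buffer without PMSF. In fission yeast, your combination produces misshapen and underexpanded cells, and I wouldn't count on budding yeast being spared. Such cells would make your widths meaningless.

Protect the GFP by dropping the early Triton rinse and, once digestion works, trying 0.05% fresh glutathione in the gel.

A new species needs its own proteinase K titration. Treat one fixed batch with uninhibited Lallzyme, then compare expansion and GFP retention at a measured 3 U/ml and at higher doses. Book the microscope for the brightest preparation that swells evenly.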